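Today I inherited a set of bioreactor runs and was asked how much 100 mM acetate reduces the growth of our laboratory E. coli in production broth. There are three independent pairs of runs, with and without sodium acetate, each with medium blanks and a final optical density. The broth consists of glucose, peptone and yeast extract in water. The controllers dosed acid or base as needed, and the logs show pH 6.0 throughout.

Is there anything here that would make the plain comparison misleading? I would worry if the pH had been held with concentrated buffer. Something like 100 mM phosphate can leave controls untouched while greatly altering the response to an organic acid, and then I would need runs at several buffer levels, including none.

But this recipe has no added buffer. The controllers held the pH, so I already have the condition I would have asked for, and the logs rule out drift. A phosphate series would introduce an ingredient that neither these runs nor production uses.

I'll do the usual calculation. I will subtract the appropriate blank from each reading, then divide the acetate density by the control density within each pair. Percentage reduction is 100 × (1 − ratio). I'll show all three values with their mean and a confidence interval, treating each pair as one replicate. The write-up will describe this as the effect of adding 100 mM sodium acetate to production broth at pH 6.0, which answers the question I was given.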